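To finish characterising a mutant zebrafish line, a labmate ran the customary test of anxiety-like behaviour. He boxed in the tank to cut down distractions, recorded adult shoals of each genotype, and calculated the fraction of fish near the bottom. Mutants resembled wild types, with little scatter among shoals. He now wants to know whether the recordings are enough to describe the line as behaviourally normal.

Data like these can arise because a mutation has no effect, or because the apparatus removes whatever provokes it. A mutant that stays on the bottom in full view of the room may swim normally once boxed in. Wild types can act much the same either way, so their behaviour cannot separate these explanations. Low scatter only makes the enclosed estimate precise.

He should run an exposed condition next, and keep the enclosed one, since some mutants differ only there, by gathering at the surface.

1. For exposure, place the transparent tank uncovered on a central table with a wide view. Ceiling light of about 400 lux and a light panel 40 cm behind it are suitable. A white-lined box should not be assumed equivalent.
2. For enclosure, block outside views with black sides and a cover, and light the interior steadily from above. Use the same tank and water depth, matching brightness if possible.
3. In each setting, give shoals of ten five minutes to acclimatise, then record ten minutes from the side. Use new shoals or counterbalance the order, and choose their number from pilot variance.
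4. Obtain each shoal's mean proportions in the top, middle and bottom thirds. His bottom-only score could miss surface-dwelling.
5. Treating shoals as replicates, estimate D, the mutant mean minus the wild-type mean, per setting. Test the interaction, D(exposed) − D(enclosed).
6. Report a negative, with the conditions named, only if intervals rule out a meaningful effect in both.

He can check the outcome by watching home tanks in exposed and covered positions and adding a single-fish novel tank test. Any hit needs an independent allele and an endurance test to exclude weakness. Surface-dwelling should not be labelled low anxiety, as its meaning is unknown.

This advice rests on one gene family in one laboratory, and shelter has not been separated from lighting or background as the cause.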